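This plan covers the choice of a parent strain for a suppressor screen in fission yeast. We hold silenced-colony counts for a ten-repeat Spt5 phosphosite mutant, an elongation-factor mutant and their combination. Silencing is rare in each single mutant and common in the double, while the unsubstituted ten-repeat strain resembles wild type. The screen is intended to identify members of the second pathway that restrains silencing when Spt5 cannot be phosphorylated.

Screening will wait until the double mutant has been tested with the native eighteen repeats. The proposed parent is also a length mutant, and shortening can convert epistasis into strong synergy without affecting the control. Suppressors of that strain might merely compensate for missing repeats, and the second pathway might not exist.

We will integrate a synthetic, fully substituted eighteen-repeat array at spt5 and assay the eight genotypes formed by length, phosphosite and partner. Pairing the partner mutation with ten unsubstituted repeats will reveal any interaction due to truncation alone. Provided background is negligible, each double will be compared with a + b − ab for independence and max(a, b) for epistasis, where a and b are the single-mutant frequencies at that length. Intervals will come from biological replicates.

If synergy persists at eighteen repeats, that strain becomes the parent, although partial defects in one pathway remain possible. Epistasis will redirect the project toward a shared pathway, and an ambiguous result will prompt more replication. Length-dependent reversal is documented too narrowly to predict which outcome we will get.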